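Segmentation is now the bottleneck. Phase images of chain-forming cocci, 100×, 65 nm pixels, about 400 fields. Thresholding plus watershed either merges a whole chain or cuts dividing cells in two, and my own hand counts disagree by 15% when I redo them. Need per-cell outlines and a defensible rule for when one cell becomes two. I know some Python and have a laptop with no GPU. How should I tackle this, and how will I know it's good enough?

I'd use Omnipose's pretrained bacterial phase-contrast model, fine-tune it if needed, and apply the division rule as a separate step. Watershed struggles because the necks within and between cells look alike.

1. Define the rule from a measurement. A reasonable start is to count two cells when the neck is narrower than about 70% of the mean width of the adjacent lobes. This is a convention, since phase contrast can't reliably show septum closure. Calibrate it on a fresh sample with a membrane stain such as FM 4-64 or Nile red, then freeze it.

2. Annotate 20 to 30 crops in napari, totalling 500 to 1,000 cells across days, conditions and chain lengths. Label every cell in each crop, and reserve a third, from separate fields, for the final test. A sheet of borderline examples should reduce your 15% disagreement.

3. Try the pretrained model on five fields. Your pixel size is suitable, and even at several minutes per field, the laptop can finish 400 over a weekend. If errors persist, correct its masks and fine-tune on a free Colab GPU.

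4. Enforce the rule with scikit-image by measuring width along each chain's centreline, merging masks across shallow constrictions and splitting at deep ones. Keep chain identities and neck ratios, and exclude out-of-focus or border cells by fixed criteria.

5. Annotate the test set twice, blind and a week apart. Match cells at an intersection over union of at least 0.5, and count merges and splits separately, because they cancel in totals. I'd aim for F1 around 0.9, or comparable to your own repeat agreement, with count bias below 5% and similar errors across conditions.

6. Rerun the analysis with neck cutoffs of 60% and 80%. If your conclusion survives, it's good enough.

If individual boundaries remain unreliable, report measurements per chain or per unit chain length, and include the membrane stain in future experiments.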